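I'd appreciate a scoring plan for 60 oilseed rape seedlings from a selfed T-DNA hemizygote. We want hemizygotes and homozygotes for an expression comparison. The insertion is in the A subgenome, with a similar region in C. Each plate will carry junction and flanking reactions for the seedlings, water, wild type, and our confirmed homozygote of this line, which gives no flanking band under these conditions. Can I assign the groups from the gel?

Yes, the gel is enough. The time to worry in a polyploid is when flanking primers amplify a same-sized related locus once both target copies are interrupted. Homozygotes then pass for hemizygotes, as they do at one insertion site in Camelina, and each doubtful plant needs its own band sequenced.

Your confirmed homozygote settles that question. Its DNA contains the C-subgenome region and no intact target, yet it yields no flanking product. Your primers therefore stay specific in exactly the genotype where the false band would appear.

Keep the primers, reaction mix and cycling program the same, and use similar amounts of DNA throughout. On each plate, check that water is blank, that wild type gives only the flanking band, and that the homozygote gives only the junction band. Repeat any seedling that gives neither product.

Then score flanking-only seedlings as wild type, junction-only seedlings as homozygous, and two-band seedlings as hemizygous. Assign your expression groups from those calls and go ahead without sequencing.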